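An indirect measurement is fair only if the treatment leaves the reporting step alone.

Researchers who block nuclear import with importazole often follow a tagged protein expressed from a plasmid. The drug can reduce the whole supply of that protein, possibly because expression also requires import. Its disappearance from the nucleus then overstates the transport defect.

Researchers who expose bacteria to oxidants often follow gene activation through a reporter enzyme. Activation can read too low, probably because the enzyme is inactivated or made poorly. In each case, part of the missing signal was lost from the reporter itself.

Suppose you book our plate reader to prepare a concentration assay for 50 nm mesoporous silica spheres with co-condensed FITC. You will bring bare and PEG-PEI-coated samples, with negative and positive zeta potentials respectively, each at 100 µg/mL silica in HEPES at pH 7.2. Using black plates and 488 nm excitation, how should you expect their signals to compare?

One sample has had its label's environment altered, and that can change output even at a fixed particle count. Read coating for drug or oxidant, and fluorescein for the reporter protein. No cellular machinery is involved here, so those cases only tell you where to look.

Expect the coated sample to be much darker, enough for a common calibration to miss most of its particles. The tempting argument that positive charge repels protons and brightens fluorescein gives the wrong answer. Plan for 5- to 20-fold dimming, starting at twentyfold for spheres this small. The evidence is narrow, and proton trapping by PEI remains a proposed explanation.

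Please bring a bare control that has had the same incubation and washes. Choose a gain covering both samples and calculate (coated − blank)/(bare − blank). For concentrations, book the following morning too. Dissolve samples overnight in 1 M NaOH with rocking, alongside standards from each formulation in the same medium, then read at 490 nm excitation and 520 nm emission.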